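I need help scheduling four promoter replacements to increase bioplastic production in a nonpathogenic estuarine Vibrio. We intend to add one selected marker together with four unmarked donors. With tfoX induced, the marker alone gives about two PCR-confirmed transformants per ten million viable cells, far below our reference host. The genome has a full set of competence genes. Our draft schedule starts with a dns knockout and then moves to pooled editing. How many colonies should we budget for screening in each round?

Test tfoX and qstR together before fixing either the schedule or the budget. TfoX needs QstR to activate DNA uptake and integration fully, and intact genes do not guarantee expression. If QstR is scarce, a nuclease knockout leaves that obstacle in place, and you could be budgeting from a frequency a hundredfold too low.

1. Clone qstR after tfoX in a single inducible operon. Copies from another Vibrio can serve. Retain tfoX, since QstR does little by itself.

2. Run empty vector, tfoX and the paired construct in your isolate and the reference. Use replicate cultures and 300 ng of donor with 3 kb arms matching each strain.

3. Divide resistant colonies by viable cells and compare on a log scale. For empty plates, report a detection limit of 1/(viable cells screened). A big increase in your isolate suggests QstR limitation. The reference will probably barely move.

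4. If yields stay low, examine a LuxR-responsive fluorescent reporter in dense culture. A dim signal suggests cells locked in their low-density state, which spent medium may not correct. Only then try deleting luxO, and recheck growth and polymer yield because many genes will be affected.

5. If that leaves you stuck, measure competence transcripts with and without inducer. Widespread failure to respond argues for changing hosts. Normal induction is your reason to pursue Dns.

6. Under the best condition, measure the fraction of selected colonies carrying an unselected edit. Better marker recovery does not establish this number. If a fraction p carries the edit or combination you need, screen ln(0.05)/ln(1 − p) colonies for a 95% chance of finding one. For example, p = 0.1 requires 29.

Support for both regulatory fixes is thin, and whether they outperform dns deletion is unknown, so let your own pilot set the budget.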